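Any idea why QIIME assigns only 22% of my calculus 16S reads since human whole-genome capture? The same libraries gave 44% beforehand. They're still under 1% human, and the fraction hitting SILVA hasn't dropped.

Most likely it's the capture itself. Whole-genome capture can roughly halve OTU assignment in calculus, even while the SILVA fraction holds steady and human content stays under 1%. The reads that still assign tend to give similar phylum proportions. The cause is unknown, but a few possibilities are worth checking.

Some of your SILVA hits may be human rRNA or amplification artifacts, which a permissive alignment accepts and stricter OTU picking rejects. Bacterial 16S is typically only a few tenths of a percent of a library, so captured 18S or mitochondrial rRNA could matter even below 1% human overall. BLAST a hundred unassigned reads, and look for low complexity and chimeras. If they are eukaryotic, filter them out and recalculate, using a human reference that includes the full rDNA repeat.

Human rRNA baits might also pull down conserved stretches of bacterial rRNA genes that are hard to classify. To check, align the 16S reads from both versions of a few libraries to a common reference, using SINA or similar, and plot normalised coverage along the gene. Look for new peaks over conserved regions, made up mostly of unassigned reads.

Also rule out duplicates and processing differences, since post-capture PCR can multiply a few uninformative fragments. Trim, merge and deduplicate both sets identically, then compare them at matched read lengths with the same database and classifier settings. If the gap closes, keep that processing for everything.

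If it stays, don't lower the identity or confidence threshold, which will only add unreliable labels. Use the pre-capture data for the microbiome, topping up the uncaptured libraries to 5 to 10 million reads if needed. MetaPhlAn or Kraken2 will get far more from them than 16S alone.

Where only captured data exist, budget about twice the depth for 16S, checking duplication before you sequence more, or remove rRNA reads and profile the rest. Compare your before-and-after pairs at equal numbers of assigned reads to confirm that the phyla agree, and check finer ranks and diversity separately before pooling captured and uncaptured data.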